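Why do I assume that the last sample is the most informative? I've been reading about simulated digestion of lipid drug formulations. Aqueous drug can collapse just after enzyme is added, then rebound, possibly because the medium is only briefly overwhelmed. The final sample looks reassuring.

Then there is bacterial pyomelanin. Its precursor is plentiful when the broth first colours, but scarce once it is dark, probably having oxidised. Both measurements lose their evidence because the chemistry carries on while the experimenter waits.

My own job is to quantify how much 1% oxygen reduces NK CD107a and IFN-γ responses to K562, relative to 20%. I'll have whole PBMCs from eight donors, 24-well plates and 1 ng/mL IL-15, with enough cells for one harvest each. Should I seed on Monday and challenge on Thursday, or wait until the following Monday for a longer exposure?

Again, one sample must capture something that may not last. The gap between my arms is the dip or the precursor, and the following Monday is the finished reaction. Waiting would understate suppression. What those examples can't tell me is that my control also moves: normoxic NK cells divide and lose cytokine output, which probably explains why the IFN-γ gap actually changes sign.

Thursday it is. Both responses are lower in hypoxia on day 3, while day 7 gives equal degranulation and higher hypoxic IFN-γ despite continued poor killing. I'll leave the PBMCs whole, because enriched NK cells barely show the difference. After five hours with K562 at the assigned oxygen level, I'll subtract unstimulated percentages, divide the 1% value by the 20% value, and report both arms with each donor's ratio.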